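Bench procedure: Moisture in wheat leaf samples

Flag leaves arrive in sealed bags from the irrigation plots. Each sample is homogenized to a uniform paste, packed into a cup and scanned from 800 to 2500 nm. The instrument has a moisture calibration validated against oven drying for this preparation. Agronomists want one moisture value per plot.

Most people would simply apply the calibration, and that is correct here. Intact wheat leaves can read wetter from underneath on indices contrasting near-infrared with 1600 nm reflectance, but homogenized samples have no upper or lower face to cause that bias.

1. Take a white reference, because the instrument can drift.
2. Scan promptly, because exposed paste loses water.
3. Apply the calibration, and oven-dry any sample outside its range, because extrapolation is unreliable.
4. Average replicate cups to reduce packing noise, and report that value for the plot.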